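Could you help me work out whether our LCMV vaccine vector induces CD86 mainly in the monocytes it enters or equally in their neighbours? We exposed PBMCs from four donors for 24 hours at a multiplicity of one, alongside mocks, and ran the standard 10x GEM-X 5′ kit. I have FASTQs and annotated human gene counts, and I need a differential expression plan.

First identify the vector-bearing cells in your existing reads. Although LCMV RNA lacks poly(A) tails, the kit's oligo-dT captures it, so custom primers are unnecessary. Add the NP, GP, L, Z and transgene coding sequences to the human reference as genes, realign everything, and call cells with any vector count positive. Expect roughly a third of monocytes. Confirm that mocks are negative, and raise the threshold if exposed lymphocytes or empty droplets show appreciable background. Then compare CD86 among positive, exposed negative and mock monocytes within each donor, remembering that apparent bystanders may include missed infections.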